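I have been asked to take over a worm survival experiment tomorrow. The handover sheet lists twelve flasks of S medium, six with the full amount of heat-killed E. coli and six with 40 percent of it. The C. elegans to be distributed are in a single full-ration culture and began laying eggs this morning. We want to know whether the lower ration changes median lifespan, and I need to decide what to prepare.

Is 40 percent too deep a cut? It could be for young larvae, because heat-killed food may barely meet their growth needs and even halving it can send them into dauer. But these animals are laying eggs. They have already matured on full food, and adults cannot enter dauer, so I have no reason to run a development pilot. I will wash them, distribute them randomly at equal density, keep them separate from their progeny, and score survival every other day. Then I will compare the curves as planned.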